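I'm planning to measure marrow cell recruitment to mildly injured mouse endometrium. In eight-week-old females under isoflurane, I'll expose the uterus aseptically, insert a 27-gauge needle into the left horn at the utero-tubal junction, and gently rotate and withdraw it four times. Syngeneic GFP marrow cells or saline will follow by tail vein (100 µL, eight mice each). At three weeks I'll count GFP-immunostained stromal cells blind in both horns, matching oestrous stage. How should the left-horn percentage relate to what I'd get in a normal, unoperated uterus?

One concern is that the needle could scar the lining, so that the count describes fibrotic tissue. Lasting fibrosis generally requires extensive destruction of the endometrium, as with vigorous curettage, chemical injury or infection. Four gentle, aseptic passes with a 27-gauge needle should leave ample tissue for repair, and three weeks spans roughly four or five oestrous cycles. A small mark at the entry site is possible, but is unlikely to affect much of the stroma counted.

The comparison also needs care. The right horn shares the laparotomy and any circulating injury signals, so it may sit somewhat above a truly unoperated uterus. That would shrink the left–right difference without reversing it. Saline recipients establish staining background only.

Local injury releases chemokines that attract circulating marrow cells, so the left-horn percentage should be higher than in an unoperated, stage-matched mouse given the same cells, and should reflect recruitment to mildly injured, largely healed endometrium. Absolute values will probably be low in unconditioned recipients, roughly below 1%. Measuring the size of the increase requires an unoperated group given GFP marrow, and CD45 co-staining would show how many of the recruited cells are leukocytes.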